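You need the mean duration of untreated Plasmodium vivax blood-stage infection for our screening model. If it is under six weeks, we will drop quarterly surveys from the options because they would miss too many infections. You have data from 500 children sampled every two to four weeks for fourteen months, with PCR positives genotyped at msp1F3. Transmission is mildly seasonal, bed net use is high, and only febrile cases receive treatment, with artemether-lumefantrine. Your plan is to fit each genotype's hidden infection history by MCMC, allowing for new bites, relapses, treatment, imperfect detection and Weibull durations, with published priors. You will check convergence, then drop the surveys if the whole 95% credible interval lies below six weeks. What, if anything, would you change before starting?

I have samples two to four weeks apart and a decision threshold of six weeks, so an infection near that threshold will be seen only once or twice, occasionally three times. Much of its estimated duration will come from how the model interprets the gaps.

Reconstructing histories by genotype is most natural for falciparum, where a clone that disappears and returns has probably persisted below detection. That is how the data reveal sensitivity. In vivax, the liver can release the same genotype again. A positive, a negative and another positive could be one long infection or two short ones, and even consecutive positives could conceal clearance and relapse. My model allows both explanations, but that doesn't mean these observations can separate them. The chains could converge neatly on an answer supplied mainly by the priors.

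The other complications trouble me less. Mild seasonality should hardly distort durations measured in weeks. High net use reduces new bites, making reinfection with a common msp1F3 allele a smaller problem. Artemether-lumefantrine cuts blood infections short and spares hypnozoites, but treatment is already modeled. Another marker wouldn't resolve the main ambiguity, since an identical relapse matches at every locus.

What I need to know is whether this procedure could confidently report less than six weeks when the truth is longer. I can find that out without collecting more blood.

Before fitting the real data, I would therefore add one simulation check, using the actual visit schedule and true means of four, six and eight weeks, with relapse and detection rates adjusted to give similar patterns of positivity. I would fit replicate datasets with the planned priors and use the dropping rule only if it recognizes short durations and rarely misclassifies long ones. Otherwise, quarterly surveys stay among the options. I am confident this check is worth the delay, though I can't yet say that the estimator will fail it.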